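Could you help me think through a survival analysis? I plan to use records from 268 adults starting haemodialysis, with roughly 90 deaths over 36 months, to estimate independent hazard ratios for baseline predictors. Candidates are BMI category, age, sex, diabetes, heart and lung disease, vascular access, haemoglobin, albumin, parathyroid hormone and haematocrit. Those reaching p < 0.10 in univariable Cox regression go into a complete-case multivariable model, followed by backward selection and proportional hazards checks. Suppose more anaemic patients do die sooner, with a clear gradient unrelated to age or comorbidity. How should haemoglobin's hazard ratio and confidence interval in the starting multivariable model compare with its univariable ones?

With a gradient unrelated to age or comorbidity, adjusting for those factors should change haemoglobin's estimate little, so what matters is which other variables pass your screen. BMI, diabetes and age are related, but their correlations are usually modest. Even a correlation of 0.5 inflates a standard error by only about 15%, and that would mainly affect their own coefficients. Losing incomplete records also costs precision, but losing a fifth of the deaths would widen intervals by only about 12%.

Haematocrit is a much bigger problem. It measures almost the same thing as haemoglobin, with the percentage usually about three times the haemoglobin in g/dl and a correlation of roughly 0.95 or higher. If anaemia predicts death, both will pass univariable screening and enter together. Haemoglobin's coefficient then describes a change in haemoglobin at fixed haematocrit, which mostly reflects red-cell haemoglobin concentration and measurement noise. Correlations of 0.95 to 0.98 would inflate its standard error roughly three- to fivefold.

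For illustration, a univariable hazard ratio of 0.80 per g/dl with an interval of 0.70–0.91 would, with fourfold inflation, have an interval of about 0.47–1.36 even if the estimate stayed put. Backward selection might then discard either measure almost arbitrarily. The survivor would regain precision, but you could wrongly conclude that the other was unimportant.

So expect a clear univariable hazard ratio below 1 per g/dl, followed by an unstable estimate in the starting multivariable model, with an interval several times wider on the log scale that probably includes 1. The estimate could shrink, grow or reverse, without being evidence against an effect of anaemia. Choose haemoglobin in advance and drop haematocrit before screening. Its adjusted hazard ratio should then stay near the univariable value, with only a slightly wider interval.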